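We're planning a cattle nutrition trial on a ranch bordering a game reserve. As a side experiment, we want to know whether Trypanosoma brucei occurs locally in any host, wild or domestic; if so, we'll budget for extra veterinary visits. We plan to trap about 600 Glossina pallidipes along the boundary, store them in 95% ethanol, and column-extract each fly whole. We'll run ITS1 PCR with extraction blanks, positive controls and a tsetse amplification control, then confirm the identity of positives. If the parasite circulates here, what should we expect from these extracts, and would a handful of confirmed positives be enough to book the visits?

Your PCR will register trypanosome DNA anywhere in the fly. That includes mature salivary gland infections, midgut infections and parasites in a recent blood meal that would never have established. Mature T. brucei infections are usually rare, often well below one percent, but whole-fly extracts draw on all three sources. If the parasite circulates, you should expect mostly negative flies and perhaps a few to a few dozen positives, probably alongside T. congolense and T. vivax.

Blood-meal DNA would mislead you if you were estimating how many flies can transmit. For your question it is useful evidence, because tsetse do not inherit trypanosomes, so even a passively positive fly has fed on an infected host. That host may have been in the reserve, which still meets your definition of local.

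Contamination could give the same band, but your extraction blanks address that, and confirming identity excludes nonspecific products and other trypanosome groups. ITS1 itself does not reliably separate T. brucei from T. evansi or T. equiperdum. Neither of those establishes in tsetse, however, so several positives in G. pallidipes beside a game reserve are much more plausibly T. brucei.

False negatives from degradation or inhibition are covered by ethanol storage, column extraction and your tsetse and positive controls. Sampling is also adequate: if just 0.5% of flies carry detectable DNA, 600 flies give you three expected positives and about a 95% chance of at least one. Finding none would therefore not exclude rarer circulation, while finding only a handful would be entirely ordinary.

Go ahead as planned. With clean blanks, a handful of confirmed positives carries little risk of falsely indicating local presence and is enough to book the visits.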